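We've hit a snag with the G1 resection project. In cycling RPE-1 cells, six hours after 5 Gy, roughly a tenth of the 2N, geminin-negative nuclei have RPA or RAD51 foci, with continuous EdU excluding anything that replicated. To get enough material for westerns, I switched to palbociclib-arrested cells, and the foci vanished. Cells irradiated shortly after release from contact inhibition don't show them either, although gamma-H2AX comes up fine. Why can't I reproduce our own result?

Your original positives were probably irradiated in G2 or mitosis and then divided, as the G2 checkpoint doesn't hold every cell. Their daughters would be 2N, geminin negative and EdU negative, since replication had already finished. Palbociclib and contact inhibition both remove those parents, which would explain losing the foci twice.

I'd test this before scaling up:

- Add nocodazole to cycling cells from 1 hour before irradiation until fixation, starting at 50 ng/ml and titrating to the lowest dose that stops division. This should remove the positive 2N cells if the damage is inherited. Exclude mitotic and 4N cells, and check that S/G2 cells still form foci.
- In parallel, add cytochalasin B (about 3 µg/ml) at irradiation. Foci concentrated in binucleates at six hours indicate passage through mitosis. Keep the EdU and include vehicle and drug-only controls for both.
- If those disagree, or the long mitotic arrest itself causes damage, film a gridded dish and stain the tracked cells.

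The other possibility is real resection confined to late G1, which needs CDK activity and proteins such as CtIP that fall during arrest. If the positives never divided, irradiate at intervals after palbociclib washout, say 2, 4, 6 and 8 hours, with EdU to monitor S-phase entry.

For westerns, use the best release window if it's late G1, checking S-phase contamination carefully. If the damage is inherited, try irradiating mitotic shake-off cells and replating for six hours, confirming foci first. That would make this a project about damage carried into G1, so check your old images for positive sister pairs today.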